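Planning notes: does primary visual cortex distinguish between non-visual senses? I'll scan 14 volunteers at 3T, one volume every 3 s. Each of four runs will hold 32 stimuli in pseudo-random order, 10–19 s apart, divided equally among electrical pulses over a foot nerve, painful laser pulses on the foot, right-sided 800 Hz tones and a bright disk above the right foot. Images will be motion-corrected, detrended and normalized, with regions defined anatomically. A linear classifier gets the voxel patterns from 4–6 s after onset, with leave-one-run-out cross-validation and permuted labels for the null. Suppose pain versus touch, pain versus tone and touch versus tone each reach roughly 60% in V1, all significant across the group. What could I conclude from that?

A classifier will use any difference that repeats across runs, so I would first ask whether head movement could supply one. A painful pulse may provoke a flinch, realignment leaves some residual artefact, and permuting labels would not expose it. However, a flinch happens mostly within the first second, whereas you sample at 4–6 s, near the haemodynamic peak. Spin-history effects can reach the next volume, but to explain all three results, movement would also have to separate an innocuous touch from a tone reproducibly across runs. That is possible, but unlikely to be the main source. Trying the same classification on your realignment parameters would be a cheap check.

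The other question is what differs between the stimuli besides modality. Pain may be more arousing, and foot stimuli draw attention to a different place from tones, both of which can modulate V1. Location is a poor explanation for pain versus touch, since both are on the foot. A general arousal effect would need three separable response levels, which you could look for in the mean V1 signal. If decoding survives removal of that mean, a uniform shift is not the explanation. These considerations limit what you can say about the code, but they do not make the discrimination spurious.

Given balanced classes, held-out runs and a permutation null, you could conclude that V1 activity patterns carry modest but reliable information about which non-visual stimulus occurred. Its responses to these tactile, painful and auditory stimuli are distinguishable, even for two delivered to the same body part, and roughly 60% is a credible size for such an effect. This would not show that V1 has neurons tuned to those senses, that it contributes to perceiving them, or that the distinction generalizes to other stimuli within each modality.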